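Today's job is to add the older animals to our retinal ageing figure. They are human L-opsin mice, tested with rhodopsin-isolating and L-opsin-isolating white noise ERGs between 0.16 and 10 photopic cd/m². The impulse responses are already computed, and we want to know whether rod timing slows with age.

Polarity has to come before timing. Around 2.5 to 10 cd/m², rhodopsin stimulation can yield a nearly full-sized cone waveform turned upside down, whose trough I could misread as a delayed rod response. I will correlate every trace with the dimmest rod response and with the negated L-opsin response at matching luminance, keeping the sign. Rod-shaped traces go into the latency and amplitude curves, while reversed ones are displayed separately, unaltered. Other labs have mixed results, so I will look for the switch at each age myself.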